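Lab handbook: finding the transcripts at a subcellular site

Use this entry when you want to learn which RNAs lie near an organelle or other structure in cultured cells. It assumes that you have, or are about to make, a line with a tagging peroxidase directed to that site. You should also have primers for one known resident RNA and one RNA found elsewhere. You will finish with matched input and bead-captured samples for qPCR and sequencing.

The choice that matters most is the probe and dose in step 2.

1. Check the construct by imaging. For new fusions, consider APEX2 L242F. Expect roughly 1.5 to 2 times the RNA, with slightly more cytoplasmic bias.
2. **Incubate with 5 mM biotin-aniline in medium for 30 minutes at 37°C.** The familiar 0.5 mM is a protein-labeling dose that limits RNA yield. Biotin-aniline stays specific at 5 mM and barely affects viability. Do not substitute 5 mM biotin-phenol, which collects substantially more off-target RNA despite its impressive protein blots.
3. Apply 1 mM hydrogen peroxide for 10 seconds. With L242F, a full minute adds little.
4. Quench three times with 10 mM ascorbate, 10 mM azide and 5 mM Trolox to stop labeling.
5. Extract RNA immediately, since the complete reaction is toxic. Remove DNA with DNase, reserve an input sample and capture on streptavidin.
6. Measure yield by RT-qPCR: percent recovery = 100 × k × 2^(Ct_input − Ct_enriched). When equal cDNA fractions are assayed, k = (input RNA mass reverse transcribed ÷ pulldown RNA mass) ÷ fraction of eluate reverse transcribed.
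7. Divide target recovery by that of a distant RNA, such as nuclear XIST where expressed, because extra yield could be background. In each new system, test 0.5 and 5 mM, keeping 5 mM if yield increases and this ratio holds.
8. For sites open to the cytosol, sequence an identically labeled cytosolic enzyme control, since omitting peroxide gives no spatial reference. Set the cutoff by ROC analysis of known positives and negatives, and verify new hits by single-molecule FISH.

This advice rests on HEK293T cells, with direct dose evidence only for L242F, and 5 mM may not be optimal. With plentiful cells, ordinary APEX2 with 0.5 mM biotin-phenol and a 10-second pulse remains reasonable at the ER, where it may cover slightly more transcripts.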